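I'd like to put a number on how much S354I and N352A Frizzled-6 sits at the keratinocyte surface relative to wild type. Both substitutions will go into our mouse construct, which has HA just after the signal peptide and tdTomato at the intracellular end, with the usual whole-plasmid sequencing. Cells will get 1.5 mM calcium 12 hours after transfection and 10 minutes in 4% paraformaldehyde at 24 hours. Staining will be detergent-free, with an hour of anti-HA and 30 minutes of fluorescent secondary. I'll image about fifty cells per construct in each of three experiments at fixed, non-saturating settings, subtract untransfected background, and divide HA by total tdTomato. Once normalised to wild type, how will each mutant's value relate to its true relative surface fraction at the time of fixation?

My one hesitation is that paraformaldehyde can make some cells leaky, letting antibody count internal receptor and flattering a retained mutant. But your HA tag faces the lumen of the ER and Golgi, so antibody would have to cross two membranes. After ten minutes of fixation without detergent, that contribution should be small. Both substitutions are far from the tag, so antibody binding should be comparable. Dividing by tdTomato corrects for expression, and the staining and detection factors cancel on normalisation to wild type. Each value should therefore approximate the mutant's true relative surface fraction, so 0.3 would mean roughly 30% of the wild-type fraction.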